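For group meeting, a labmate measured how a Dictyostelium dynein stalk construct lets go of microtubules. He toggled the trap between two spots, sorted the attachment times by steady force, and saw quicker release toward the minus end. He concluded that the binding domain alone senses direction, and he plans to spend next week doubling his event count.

Next week would be better spent on slow ramps. Toggling delivers a sharp loading spike that may alter the bond, so the difference could disappear under gradual pulling, however many events he collects. He should immobilize the trap, sweep the same sample both ways at 5–6 pN/s, and analyze bonds that begin unloaded. Multiplying the rupture-force probability density by the observed loading rate, then dividing by the fraction still attached, gives release rates to compare with his own in each direction. If only toggling shows asymmetry, he cannot credit it to the domain alone.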